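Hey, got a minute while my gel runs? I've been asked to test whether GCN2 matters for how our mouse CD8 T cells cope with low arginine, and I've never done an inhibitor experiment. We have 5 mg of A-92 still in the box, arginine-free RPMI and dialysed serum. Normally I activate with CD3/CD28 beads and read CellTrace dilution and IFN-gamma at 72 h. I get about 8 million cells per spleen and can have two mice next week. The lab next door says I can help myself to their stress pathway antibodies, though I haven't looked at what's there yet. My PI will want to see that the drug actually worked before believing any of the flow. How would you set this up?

I'd run your usual assay as an arginine by A-92 grid, with an early ATF4 western to show the drug worked. Use one mouse as a pilot and the other to repeat the best conditions.

1. Dissolve the A-92 at 10 mM in dry DMSO and freeze small aliquots. Keep DMSO at 0.1% in every well.

2. Make medium with 10% dialysed serum and your usual supplements, adding arginine back to about 1 mM, 30 µM, 10 µM and zero. If it is SILAC RPMI, restore lysine and anything else missing.

3. For flow, cross those media with DMSO and 0.3, 1 and 3 µM A-92. Wash labelled cells twice in arginine-free medium, plate 50,000 per well in triplicate, and add drug an hour before the beads. That takes 2.4 million cells, plus unstimulated controls. Include a viability dye at 72 hours.

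4. For the western, activate the remainder in complete medium for 24 to 48 hours, since resting cells give little protein. Wash twice, then give about a million cells per lane four hours in full arginine, or zero arginine with DMSO or each dose. Add a full-arginine lane with the top dose, since too much A-92 can itself cause stress. If your 8 million means total splenocytes, expect only about a million CD8s, so pool both mice and use two arginine levels with or without 1 µM.

5. Look next door for ATF4, phospho- and total eIF2α, phospho-GCN2 (T898 in mouse) and total GCN2, checking mouse reactivity. Phospho-eIF2α is a useful second readout, though other kinases contribute. If the blots are poor, use qPCR for Asns and Chac1.

Your PI should see ATF4 rise with starvation and fall with drug. Choose the lowest dose that does this while sparing proliferation in full arginine, then look for an effect specific to low arginine. The intermediate levels will be most informative, because cells at zero will barely divide either way.

Don't raise the dose just to clear phospho-GCN2, which can stay strong when A-92 has already blocked eIF2α phosphorylation. This may not hold in every system, so compare it with ATF4 and phospho-eIF2α in your pilot.

If you see an effect, build up to at least three mice and confirm it with an unrelated inhibitor such as GCN2iB.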